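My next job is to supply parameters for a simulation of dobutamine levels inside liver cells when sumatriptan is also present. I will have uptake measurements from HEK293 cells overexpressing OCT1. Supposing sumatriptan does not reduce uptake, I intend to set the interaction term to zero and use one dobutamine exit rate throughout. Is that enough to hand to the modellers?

Intact uptake tells me nothing about that exit rate. In these cells, 10 µM sumatriptan roughly doubles retention of 1 µM dobutamine within two minutes without inhibiting uptake, probably by hindering export through OCT1. A zero term would hide this.

I will preload expressing and empty-vector cells to similar levels, wash them, and compare dobutamine loss with and without sumatriptan over ten minutes. The twofold figure belongs to overexpressing cells, so it needs checking at native levels before it enters a liver simulation. I will give the modellers separate measured exit rates, marked as overexpression values.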